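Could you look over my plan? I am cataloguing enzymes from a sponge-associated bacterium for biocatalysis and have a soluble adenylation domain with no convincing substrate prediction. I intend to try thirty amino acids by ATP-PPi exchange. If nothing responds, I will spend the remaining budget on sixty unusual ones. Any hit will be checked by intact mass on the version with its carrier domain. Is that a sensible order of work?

Put one step ahead of that purchase. A functional domain can be blank in exchange with its true substrate present. This is known in a fungal glycine-activating domain, so treat a blank from your bacterial one as undecided. Exchange requires the reverse reaction, while hydroxylamine trapping requires only the forward one.

Retest your thirty compounds at 5 mM with 10 µM enzyme, 10 mM ATP, 15 mM MgCl2 and 150 mM hydroxylamine in 300 µL of 75 mM Tris, pH 8.0. Leave them for 16 h at 30 °C. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, pellet the precipitate, and compare absorbance at 540 nm with blanks.

Check hits on holo protein both with two equivalents each of amino acid and ATP and with 1 mM amino acid and 5 mM ATP. That fungal module builds chains with excess substrate, obscuring the single-residue shift, and a stand-alone bacterial domain builds chains too.

Hold the order until a repeat trapping run leaves your domain blank while a known active domain and its substrate give colour. At that point, review the construct and widen the panel.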